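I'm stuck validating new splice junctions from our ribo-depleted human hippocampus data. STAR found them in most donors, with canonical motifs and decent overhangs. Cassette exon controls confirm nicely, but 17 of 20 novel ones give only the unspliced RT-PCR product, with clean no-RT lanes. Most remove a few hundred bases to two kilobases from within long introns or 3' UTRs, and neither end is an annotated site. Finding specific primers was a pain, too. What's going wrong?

My best bet is that most of these junctions are artefacts of repeats, especially Alu elements. Long introns and 3' UTRs are full of them, ribo-depleted brain RNA covers those regions deeply, and your primer trouble fits. Recurrence does not help, since every donor shares the repeats.

1. Misalignment is likeliest. STAR can split an unspliced read between two similar nearby repeats, favouring a gap with canonical motifs, particularly when RNA editing or variants introduce mismatches. Realign the supporting reads with BLAT and discard junctions whose reads fit contiguously almost as well anywhere.

2. Reverse transcriptase may have jumped during library preparation, between direct repeats or across a hairpin formed by inverted Alus. These reads align convincingly, but the product depends on the enzyme and conditions. Compare cDNA made at 42 degrees with cDNA from a thermostable enzyme at 55 to 60 degrees. Artefacts should fade in the hotter reaction.

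3. Some may be real but rare splicing within pre-mRNA, swamped by unspliced template. This is less likely because PCR favours the shorter product. If junction reads are only around 1% of local coverage, try a junction-spanning primer on random-primed cDNA, with genomic DNA as a specificity control.

The quickest way to separate these needs no bench work. Run EASTR on all 20 junctions. It aligns 100 base windows centred on the donor and acceptor, then checks whether similar flanks map repeatedly or the joined sequence occurs contiguously in the genome. Intersect both ends with RepeatMasker too. Strong similarity suggests misalignment or template switching, while inverted repeats within or bordering the gap suggest a hairpin. Use your three successes for comparison, and Sanger sequence them if you haven't.

For the next round, filter every BAM with EASTR before counting junctions, since these artefacts can pass motif, overhang and support filters. Do not exclude everything overlapping a repeat, because some Alu splice sites are real. Survivors are still unproven, so require unique reads with varied start positions, overhangs of at least 20 bases and good MaxEntScan or SpliceAI scores. Prioritise those with one annotated end. If an important candidate remains ambiguous, look for it in nanopore direct RNA data, which reads the RNA itself, though coverage of introns will be thin.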